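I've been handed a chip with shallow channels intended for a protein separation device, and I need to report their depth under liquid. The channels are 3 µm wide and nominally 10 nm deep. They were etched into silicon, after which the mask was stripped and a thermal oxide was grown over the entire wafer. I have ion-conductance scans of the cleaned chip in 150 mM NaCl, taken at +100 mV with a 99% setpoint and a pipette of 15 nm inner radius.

At this scale I should ask whether the pipette keeps the same distance from the surface on both sides of the step. It doesn't when a feature and its surroundings differ in charge, as a lipid patch and mica do. Standoff then adds an error of up to several nanometres, which survives averaging opposite biases.

Here the oxide was grown after etching and covers everything. The channel floors and the surrounding plateaus are the same silica in the same solution, so they carry the same charge. Whatever standoff that produces appears on both sides and drops out of the depth. The ordinary measurement is right, and I need neither a second polarity nor a simulation.

I'll level each scan using only the plateaus and exclude the pixels near the walls, where the pipette's width rounds the profile. The channels are far wider than the tip, which leaves plenty of flat floor. Then I'll subtract the mean floor height from the mean plateau height, repeat for several channels and report the average depth, its spread and the imaging conditions.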